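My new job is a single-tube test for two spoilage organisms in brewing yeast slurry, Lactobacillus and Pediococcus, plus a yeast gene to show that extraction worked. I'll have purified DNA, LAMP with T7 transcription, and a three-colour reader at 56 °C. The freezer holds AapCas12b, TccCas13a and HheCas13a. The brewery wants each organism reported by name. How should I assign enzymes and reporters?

Three answers have to come out of one liquid, with only substrate preference keeping them apart. Preferences are seldom absolute. An enzyme that strays onto a neighbour's substrate creates a positive for something that was never there.

The one to watch is AapCas12b, which when activated can cut most RNA reporters, including TccCas13a's mixed-base one, although it happens to spare poly(U). If it reads Lactobacillus while TccCas13a reads Pediococcus, I could report two contaminants where there is one. That pairing has also worked elsewhere without reported trouble, so I'll begin by running abundant Lactobacillus target alone against each RNA reporter, beside no-target tubes.

If the mixed-base channel stays dark, TccCas13a can take Pediococcus. Otherwise it gets the yeast control, where borrowed signal is tolerable, since detecting Lactobacillus also shows that extraction worked. A wholly dark tube will be invalid. Pediococcus then goes to HheCas13a with poly(U), provided that primer and guide screening yields a usable one-pot signal.

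I'll start with 80 nM of each complex, 4 µM poly(T) DNA reporter, 2 µM mixed-base reporter and just 1 µM poly(U), since TccCas13a cuts that a little. Then I'll run every target combination for an hour, requiring above all that Lactobacillus alone leaves the Pediococcus channel at baseline.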